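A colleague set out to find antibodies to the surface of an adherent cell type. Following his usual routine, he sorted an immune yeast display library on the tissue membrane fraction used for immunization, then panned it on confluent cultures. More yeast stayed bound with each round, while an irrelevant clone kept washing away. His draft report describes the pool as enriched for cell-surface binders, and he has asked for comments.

Put a subtraction on decellularized matrix, made by the target cells, at the start of every round, and rerun the selection from round one. Tissue membrane fractions can retain extracellular matrix, so sorting may leave more clones against matrix than against cells. Confluent cultures lay down matrix as well and can keep enriching them. The irrelevant clone washes away in either case, so the report's conclusion does not yet follow. Bare plastic or collagen would present too few matrix antigens to fix this.

He should remove the cells without enzymes, confirm that matrix is left, and block both matrix and live-cell plates. After rocking yeast on matrix for two hours at 4°C, he should transfer the supernatant and two washes to the cells, rock for another two hours, and wash three times. Both plates are scraped for colony counts, but only cell-bound yeast go forward.

The report should show cell recovery divided by matrix recovery, each expressed relative to its input. Values below one suggest that matrix binding dominates, and the goal is well above one. How much subtraction itself contributes is unmeasured, so he should also test isolated clones on each substrate.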